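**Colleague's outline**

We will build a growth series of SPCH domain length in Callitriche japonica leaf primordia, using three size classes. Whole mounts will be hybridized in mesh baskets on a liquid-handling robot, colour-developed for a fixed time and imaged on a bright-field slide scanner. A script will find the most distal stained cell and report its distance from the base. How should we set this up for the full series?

**Review**

The script's endpoint is the last stained cell, which makes every value in the series a claim about where expression stops. For SPCH in these primordia, colour is confined to the very base, but tyramide fluorescence with clearing and confocal imaging also reveals apical cells overlapping the MUTE domain. A robot and scanner still read the colour reaction, so they could return very consistent underestimates.

Lower sensitivity is one candidate explanation, alongside stage and other differences in procedure. Since growth is what you are studying, compare detection methods within each size class before committing to the series.

1. Pool closely matched primordia for the class. Run preparation and hybridization as one batch under the fluorescence protocol, with the same DIG-labelled SPCH probe.
2. At detection, distribute them into baskets for your fixed development time, a longer time and fluorescence. Pair each basket with its own sense-probe basket.
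3. Adopt the fluorescence workflow intact before adapting it to the robot. It uses mouse anti-DIG and goat anti-mouse antibodies, Alexa Fluor 488 tyramide amplification, and two days in 1% Calcofluor White in ClearSee. Image these samples on a confocal.
4. Locate the most distal positive cell under each treatment. In the confocal stacks, require clustered granular dots that are missing from the sense samples, since a brightness threshold alone could count background. Name the output "detected domain length".

Where the three treatments give the same boundary, your fixed time performs as well as fluorescence for that probe, class and preparation, and the scanner workflow can proceed. Where longer development recovers the additional cells and its sense basket stays unstained, reprogramming the timer may be sufficient. Where additional cells show up only in fluorescence, detection or imaging is implicated. In that event, measure the series with the fluorescence workflow.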